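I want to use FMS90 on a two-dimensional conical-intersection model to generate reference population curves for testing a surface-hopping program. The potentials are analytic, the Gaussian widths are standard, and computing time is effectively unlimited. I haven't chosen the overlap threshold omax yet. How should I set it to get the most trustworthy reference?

Best answer: Unlimited time invites you to push every control to its limit, but this one is a hurdle at one stage and a cap at the next. Whenever two such rules are tied together, easing either one hardens the other, and no amount of computing restores the candidates they discard.

In a model like this, extreme settings can discard children needed to carry population through the intersection. Your reference can then decay too slowly while conserving norm and energy well, and you might blame the surface-hopping program for transferring population too fast.

Specifically, a child must have an overlap greater than omax with its parent at the spawning point. After back-propagation, it must have an overlap smaller than omax with the existing functions. Around 0.9 you can lose useful spawns to the first rule, and around 0.1 to the second, so there is no convergence to be had by raising it. Choose 0.5 and check 0.4 and 0.6 with identical initial conditions. Agreement shows only stability, so spend your spare time on exact quantum dynamics, which is affordable in two dimensions, and check the mid-range curves against it before using them as references.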